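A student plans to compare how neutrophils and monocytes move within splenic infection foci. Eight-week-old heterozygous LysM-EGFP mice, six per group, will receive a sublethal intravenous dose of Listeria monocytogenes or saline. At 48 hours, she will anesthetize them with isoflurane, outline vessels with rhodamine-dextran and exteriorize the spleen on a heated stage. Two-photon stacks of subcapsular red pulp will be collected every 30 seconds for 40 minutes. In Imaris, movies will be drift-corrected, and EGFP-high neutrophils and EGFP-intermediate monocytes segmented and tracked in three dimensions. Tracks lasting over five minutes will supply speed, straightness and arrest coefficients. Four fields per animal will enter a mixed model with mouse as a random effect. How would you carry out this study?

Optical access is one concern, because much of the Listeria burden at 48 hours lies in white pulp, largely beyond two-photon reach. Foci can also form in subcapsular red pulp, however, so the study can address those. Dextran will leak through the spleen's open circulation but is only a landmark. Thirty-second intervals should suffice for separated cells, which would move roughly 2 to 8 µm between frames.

Each track gets its identity from brightness alone, so does the distinction seen in resting mice still hold after two days of infection? EGFP here reports lysozyme promoter activity, which can change with maturity and activation. By 48 hours, the marrow is releasing younger neutrophils that may be dimmer, while activated monocytes may brighten. Either shift could make the populations overlap. Each class would then contain both cell types, hiding or distorting differences in movement. Saline controls could separate cleanly and give no warning, and depth correction cannot restore a difference the cells no longer have.

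I cannot say how large the overlap will be, but the whole comparison rests on these labels, so I would not classify by brightness. She should use LysM-EGFP mice also heterozygous for CCR2-RFP, with far-red dextran, scoring double-positive cells as monocytes and EGFP-only cells as neutrophils. Before imaging, she should confirm those assignments by flow cytometry for CD11b, Ly6G and Ly6C in spleens infected for 48 hours.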